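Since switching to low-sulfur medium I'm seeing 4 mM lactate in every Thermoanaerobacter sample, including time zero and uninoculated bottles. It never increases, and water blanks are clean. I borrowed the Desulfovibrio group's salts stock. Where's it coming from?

My best bet is that the borrowed salts stock contains sodium lactate. Lactate is the standard electron donor for Desulfovibrio, and it could easily be included in something labeled "salts" or have been carried in on a pipette. A constant level in uninoculated bottles means it comes with the medium, and clean water blanks argue against instrument carryover.

Ask the group for the full recipe, then run their stock diluted in water to your working concentration. Alongside it, run medium made without that stock and a lactate standard. The possibilities, in order, are these:

- The stock contains lactate. The diluted stock will read about 4 mM, equivalent to 40 mM in a 10x concentrate. Make your own from dry salts.
- Another ingredient contains lactate. The signal will persist without the borrowed stock, so test each component at working strength, starting with anything else that changed. Yeast extract can contribute some, although 4 mM would be a lot at normal loadings. Replace whichever is responsible.
- Something is being mistaken for lactate. If you use HPLC, a medium component could elute at the same time, which water blanks would not reveal. Check with an enzymatic assay covering both D- and L-lactate. If that is negative, adjust the column temperature or eluent strength to separate the peaks.

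If every component tests clean, compare the complete medium before and after autoclaving. Heating sugars in alkaline medium can produce lactate and other acids, in which case add the sugar afterward from a filter-sterilized stock.

Your existing runs are probably usable if you subtract the time zero values, although small amounts of production could be hidden by that background. Many Thermoanaerobacter strains make lactate, so if you expected some, spike a sample with another 2 mM and confirm that you recover it.

While you have their recipe, check it for sulfate too. Desulfovibrio media usually contain plenty, so your low-sulfur medium may not be low in sulfur.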